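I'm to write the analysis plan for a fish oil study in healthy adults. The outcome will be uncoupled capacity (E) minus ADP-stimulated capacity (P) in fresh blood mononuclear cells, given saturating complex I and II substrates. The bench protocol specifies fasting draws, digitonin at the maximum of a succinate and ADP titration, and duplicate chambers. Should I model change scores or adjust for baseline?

Either model takes a difference between two rates, and only one kind of rate has any say in how the sample is prepared. Conditions chosen to favour one term needn't be neutral for the other, and any unequal effect passes straight into the subtraction.

Here digitonin is chosen to favour respiration with ADP. I couldn't deduce what that does to E, but for these cells it is known, though unexplained: the titration is biphasic, and the dose at its maximum is high enough to put E under P. I'd be modelling negative reserves, which are physiologically impossible. Setting them to zero would only hide the fault, and discarding them could cost many participants.

Baseline adjustment is fine, but my plan has to start with dose validation. I'll ask for full runs on control cells at 2, 3, 4, 5 and 6 µg per million, each in its own chamber. We want E close to P with both high, since sparse digitonin creates a false reserve by limiting P, and excess lowers E before dragging both down. As the healthy difference should be near zero, I'll also analyse each rate separately, flag runs with E/P or P/E below 0.8, and report any exclusions.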